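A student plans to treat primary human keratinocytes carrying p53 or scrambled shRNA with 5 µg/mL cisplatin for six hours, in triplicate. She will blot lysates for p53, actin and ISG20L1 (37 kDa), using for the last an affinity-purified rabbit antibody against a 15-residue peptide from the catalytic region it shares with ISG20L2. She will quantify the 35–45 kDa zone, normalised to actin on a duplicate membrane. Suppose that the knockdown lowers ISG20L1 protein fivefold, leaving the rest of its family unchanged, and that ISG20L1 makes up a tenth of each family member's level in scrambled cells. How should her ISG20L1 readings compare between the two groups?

An anti-peptide antibody binds any protein carrying its epitope. Affinity purification selects antibodies that recognise the peptide, so it cannot remove reactivity with ISG20L2 when that protein shares the sequence. ISG20L2 is roughly 39 kDa, which places it inside the 35–45 kDa zone, and her measurement will sum the two proteins.

Take ISG20L1 as 1 unit and ISG20L2 as 10 units in scrambled cells, and assume similar binding to each. The zone then contains 11 units. After p53 knockdown it contains 0.2 plus 10, or 10.2 units. Normalising to actin corrects for loading but leaves the ISG20L2 contribution in place.

Her readings should therefore be nearly the same, with the knockdown at roughly 93% of the scrambled value. A 7% drop is within ordinary blot variation in triplicates, so she could wrongly conclude that ISG20L1 does not depend on p53. To see the real fivefold fall, she needs an antibody against a region unique to ISG20L1, validated on ISG20L1-depleted lysate.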